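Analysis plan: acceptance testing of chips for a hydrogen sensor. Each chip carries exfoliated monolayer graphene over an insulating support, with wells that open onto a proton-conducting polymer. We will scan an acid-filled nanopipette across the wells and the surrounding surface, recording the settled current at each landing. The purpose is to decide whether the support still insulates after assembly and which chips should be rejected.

Before failing any chip, overlay its active supported pixels on AFM maps of the assembled device and follow any underlying wrinkle to its ends, even beyond the scan. Protons that cross graphene may reach a well through the cavity under a wrinkle, probably in trapped water, so rejecting every chip with current outside its wells could waste sound supports. Evidence for this route is limited to hBN and is sparse. We will therefore label activity connected to any well as possible channel transport, investigate unconnected activity for damage, and judge insulation on flat areas away from rims.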